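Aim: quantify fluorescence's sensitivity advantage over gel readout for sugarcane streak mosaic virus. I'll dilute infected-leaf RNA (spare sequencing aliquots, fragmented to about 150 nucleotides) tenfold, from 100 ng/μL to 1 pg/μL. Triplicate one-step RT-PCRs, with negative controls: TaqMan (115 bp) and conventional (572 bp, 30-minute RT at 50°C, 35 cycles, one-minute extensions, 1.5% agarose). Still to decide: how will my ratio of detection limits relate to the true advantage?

Using one dilution series for both assays cancels the amount of virus in the leaf, but RNA quality only cancels if it affects both equally. Each assay needs a template that spans its whole amplicon. Your fragments of about 150 nucleotides will often span 115 bases, but will rarely span 572.

As a rough estimate, random breakage averaging once per 150 nucleotides leaves about 46% of the short targets intact and 2% of the long ones. That alone gives TaqMan a twentyfold advantage. If your fragments have a tighter size distribution or were size-selected, there may be virtually no full-length targets. Overlapping fragments can occasionally reassemble during PCR, but too inefficiently to restore the comparison, especially at high dilution. Your RT and extension times are ample for 572 bases, and lengthening them won't repair the template.

Different primers and a longer product could also worsen the conventional limit on intact RNA. With well-designed primers, I would expect that effect to be smaller than the fragmentation penalty, although a per-cycle gain of 1.8 rather than 1.9 would still give about sevenfold less product over 35 cycles. That is a legitimate part of comparing two complete assays, but it can't be credited to fluorescence.

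Your ratio will therefore overstate the true advantage, probably by at least one tenfold dilution step and possibly by several. Expect bands only at the highest inputs, or none at all, in which case you will have no ratio to calculate. Make the series from unfragmented infected-leaf RNA, with its integrity checked, to compare the two assays as they would be used. To isolate the readout itself, also run the 115 bp product on a 2.5 to 3% gel and compare it with fluorescence at the same cycle number. That second comparison would work even with your spare aliquots.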